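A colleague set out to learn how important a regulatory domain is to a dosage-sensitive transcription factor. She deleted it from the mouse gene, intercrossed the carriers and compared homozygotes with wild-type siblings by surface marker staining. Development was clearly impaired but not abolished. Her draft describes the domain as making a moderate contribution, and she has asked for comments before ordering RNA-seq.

The word "moderate" is premature without a protein measurement. Such deletions can leave homozygotes with twice or three times the normal amount, cushioning a defect that remains easy to see. Deletion-over-null animals belonged in the original breeding plan, and she should start them now, keeping null heterozygotes as controls. She should then quantify a retained epitope in stage-matched cells, subtract null background and build the main comparison around whichever mutant comes closest to wild type. Evidence for this masking is limited to one factor, and unchanged protein would justify her present design.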